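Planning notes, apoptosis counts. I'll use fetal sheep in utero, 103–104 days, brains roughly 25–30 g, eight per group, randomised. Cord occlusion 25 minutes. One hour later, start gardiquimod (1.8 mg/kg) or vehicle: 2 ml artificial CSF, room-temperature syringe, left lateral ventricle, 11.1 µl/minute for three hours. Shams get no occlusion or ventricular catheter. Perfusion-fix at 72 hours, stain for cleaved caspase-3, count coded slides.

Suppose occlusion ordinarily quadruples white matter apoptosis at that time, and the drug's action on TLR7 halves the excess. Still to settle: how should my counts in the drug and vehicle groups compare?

Taking sham as 1, vehicle should be about 4 and gardiquimod about 2.5, since the excess falls from 3 to 1.5.

Cooling is neuroprotective, so could the room-temperature infusate distort that? It arrives at only 11 µl/minute, at most about 18 °C below fetal temperature, into a brain receiving roughly 10 ml/minute of warm blood. That gives cooling of a few hundredths of a degree, whereas protection takes degrees. Both occluded groups get the same infusion, and placental heat exchange ties fetal temperature closely to the ewe's, leaving little room for drug-induced warming.

The expectation holds: drug counts should average a little over 60% of vehicle counts, while remaining above sham.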